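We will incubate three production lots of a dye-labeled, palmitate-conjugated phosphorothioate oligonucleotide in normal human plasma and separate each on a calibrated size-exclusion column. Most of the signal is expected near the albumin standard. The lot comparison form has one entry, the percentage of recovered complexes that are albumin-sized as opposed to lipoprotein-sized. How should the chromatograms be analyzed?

The form asks only for the size class of recovered complexes, and elution position supplies that directly. Additional work becomes necessary when a conclusion depends on which protein holds the conjugate, since a 60–80 kDa peak can persist in mouse plasma that has no albumin. Here the entry will be identical whether that peak contains albumin, histidine-rich glycoprotein, transferrin or a mixture.

The analysis will therefore follow the usual procedure.

1. We will fix the lipoprotein and 60–80 kDa windows from standards before examining the lots, and locate unbound material with a probe-only injection.
2. We will subtract a plasma blank and integrate the fluorescence in both windows, leaving out free probe.
3. We will calculate the albumin-sized percentage as 100 × A/(A + L), where A is the 60–80 kDa area and L is the lipoprotein-window area.
4. We will compare lots using the mean and spread of replicate incubations in the same plasma pool.

No affinity measurements or depletions are required. Each lot's value will go on the form as the percentage of recovered complexes that are albumin-sized.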